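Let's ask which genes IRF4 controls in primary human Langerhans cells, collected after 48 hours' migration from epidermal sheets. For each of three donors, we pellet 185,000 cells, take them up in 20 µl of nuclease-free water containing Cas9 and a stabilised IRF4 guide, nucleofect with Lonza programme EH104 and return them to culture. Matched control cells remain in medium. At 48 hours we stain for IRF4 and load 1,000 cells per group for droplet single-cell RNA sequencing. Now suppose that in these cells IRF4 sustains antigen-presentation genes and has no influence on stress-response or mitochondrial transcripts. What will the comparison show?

The step that worries me is taking the cells up in water. Your 185,000 cells occupy roughly 0.1 to 0.2 µl. Even with 1 to 2 µl of leftover medium and some Cas9 storage buffer, the 20 µl would probably be far below the normal 290 mOsm. Water enters within seconds, while loading and pulsing take minutes, so the cells would swell severely and many would rupture. EH104 also assumes a conductive nucleofection solution, making delivery unreliable.

Nucleofection itself adds injury, and your controls experience neither insult. With only 1,000 cells loaded, even 1% survival could supply enough material, so obtaining libraries would not show that the treatment was tolerated. You would recover perhaps several hundred selected or damaged cells. Lower IRF4 staining would not resolve this, because dying cells can also lose protein.

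As written, I expect heavy cell loss, possibly leaving no usable sample. Any recovered cells will probably show more stress transcripts and a higher mitochondrial read fraction, although IRF4 controls neither. Antigen-presentation genes may fall, but you could not separate IRF4 loss from injury.

Resuspend the cells in the appropriate primary-cell nucleofection solution, keeping Cas9 and guide to about a tenth of the volume. Give controls the same pulse with Cas9 and a non-targeting or safe-locus guide, confirm editing and IRF4 loss, and load viable cells from both arms. You should then see reduced antigen-presentation transcripts with stress and mitochondrial transcripts similar between groups.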